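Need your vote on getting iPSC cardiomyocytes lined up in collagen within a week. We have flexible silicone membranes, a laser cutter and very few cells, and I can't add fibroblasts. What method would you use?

I'd cast tiny collagen strips between two anchors. The cells compact the gel against the anchors and align along the resulting tension, usually within a week, with no stretching rig needed. Compaction is slower without fibroblasts, so keep the collagen dilute and the cells dense.

- Cut wells about 4 mm by 1 mm from 1 mm silicone, stacking membranes if necessary, and seal them onto a silicone base. Add two posts or fine stainless pins about 3 mm apart, with room for gel to wrap around them.
- Sonicate in isopropanol, rinse well and autoclave, since laser residue can be toxic. Treat with 1% Pluronic F-127 for an hour and rinse, so the gel releases from the walls.
- Use neutralized collagen at 1 to 1.5 mg/ml with 10% Matrigel and 15 to 20 million cells per ml. A 4 µl strip takes 60,000 to 80,000 cells.
- Set for about 30 minutes at 37°C in a humidified dish, because these volumes dry very quickly. Feed with RPMI/B27, adding 5 to 10 µM Y-27632 for the first day only.
- Look for narrowing by day three or four, then stain for alpha-actinin on day seven and measure orientation midway between the posts.

The main risk is poor compaction with highly purified cardiomyocytes. If your experiment allows, skip metabolic selection or include 5 to 10% serum for the first few days. Practise with cell-free gel first, as filling the wells is where you're likeliest to waste cells.

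If the cells can sit on top of the collagen, or you have fewer than about 200,000, use a pre-aligned layer instead. Cast thin 2.5 mg/ml collagen on plasma-treated silicone held at 30% stretch. Release while it is partly liquid (about five minutes at room temperature), since a set gel can buckle and wrinkle. Finish setting for 30 minutes at 37°C, coat with fibronectin and seed about 20,000 cells per 4 mm spot. Expect alignment perpendicular to the release axis. This takes only two or three days, so it also works as a fallback if the strips haven't narrowed by day four.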